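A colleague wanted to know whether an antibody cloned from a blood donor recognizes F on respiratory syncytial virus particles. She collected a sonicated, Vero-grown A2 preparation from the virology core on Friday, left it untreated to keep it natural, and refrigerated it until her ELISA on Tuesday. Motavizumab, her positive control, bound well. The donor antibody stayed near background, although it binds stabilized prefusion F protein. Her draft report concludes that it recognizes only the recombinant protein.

The conclusion does not follow, because her particles probably carried almost no prefusion F. The protein refolds irreversibly without any chemical treatment. Sonicated stocks can start low, and about three days at 4 °C can remove nearly all the rest. Motavizumab binds both conformations, so her control could not reveal this. She should repeat the work as follows.

1. Set up a sandwich ELISA with a capture antibody that blocks neither motavizumab nor prefusion-specific AM22. Titrate the virus beside a stabilized prefusion standard. For each detector, pick an absorbance in the linear range, and multiply the standard concentration giving it by the sample dilution factor giving it. The relative prefusion level is the AM22 result divided by the motavizumab result.

2. Most importantly, obtain fresh material. Use the ratio to choose the harvest time, starting around 60 hours after infection. Have it scraped and clarified cold without sonication, measure it immediately, and test the donor antibody that day.

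3. If the antigen must last, fix it while fresh, since fixation cannot rescue Friday's tube. Try a formaldehyde series for 12–24 hours at room temperature, with an untreated control. Roughly 0.016–0.18% is the expected window, and 0.05% is a sensible starting point. At about 0.01% or less, decay continues, while about 0.27% or more nearly abolishes binding by both detectors.

4. Choose the middle of the range that keeps both the ratio and total F high. Record whether percentages mean formaldehyde or formalin. Dialyze into high salt, such as 550 mM sodium chloride, since low ionic strength may trigger refolding. Store at −80 °C, and verify inactivation separately.

5. Compare fresh, aged and fixed aliquots across the storage period. Losing only AM22 binding means conformational loss, provided AM22 still detects the standard. Losing both signals suggests overfixation, lost antigen or failed capture.

These numbers rest on limited evidence from one strain and cell line, so her own measurements should decide. The ratio establishes neither infectivity nor vaccine safety.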